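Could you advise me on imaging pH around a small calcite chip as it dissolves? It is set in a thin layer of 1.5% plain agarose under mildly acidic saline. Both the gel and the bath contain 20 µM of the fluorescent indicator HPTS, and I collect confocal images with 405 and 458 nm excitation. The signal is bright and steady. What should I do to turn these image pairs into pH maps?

Calibrate the excitation ratio in the same agarose, because that determines the accuracy of every pixel. Equilibrate chip-free gels in buffers of known pH containing 20 µM HPTS, matching your experiment's ionic strength, temperature, imaging depth and microscope settings. Subtract the background of a dye-free gel from each channel, divide the 458 nm image by the 405 nm image, and fit the ratio against pH. Apply that curve to your chip images, masking the chip itself, saturated or dim pixels, and values outside the indicator's responsive range.

Mobile dye is a contaminant when an indicator has been covalently coupled to agarose and the measurement assumes it stays attached. Water can leave much of that dye unbound in the gel, which is why such conjugates are dissolved in DMSO, then precipitated and soaked in acetone.

You supply dissolved indicator in both gel and bath, with no coupling reaction. It is meant to move, and the ratio largely cancels differences in its concentration. You have nothing to purify, so keep your preparation and proceed with the calibration.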